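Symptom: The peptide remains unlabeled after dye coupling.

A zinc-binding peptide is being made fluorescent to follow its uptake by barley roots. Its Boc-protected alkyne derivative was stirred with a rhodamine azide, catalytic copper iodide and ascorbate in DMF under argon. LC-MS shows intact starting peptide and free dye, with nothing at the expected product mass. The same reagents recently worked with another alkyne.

Repeat the reaction with a copper ligand present from the outset. Even with its amines blocked, a metal-binding peptide can probably hold the scarce catalyst through its other groups, so waiting is unlikely to help. As a first guess, premix 0.2 equivalents each of copper(I) iodide and 2,2′-bipyridine, and add them with 0.4 equivalents of sodium ascorbate. Examine by LC-MS after two hours at room temperature, warming to 60°C if sluggish. Support for this remedy is limited and mixed, so verify it beside a small ligand-free reaction.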